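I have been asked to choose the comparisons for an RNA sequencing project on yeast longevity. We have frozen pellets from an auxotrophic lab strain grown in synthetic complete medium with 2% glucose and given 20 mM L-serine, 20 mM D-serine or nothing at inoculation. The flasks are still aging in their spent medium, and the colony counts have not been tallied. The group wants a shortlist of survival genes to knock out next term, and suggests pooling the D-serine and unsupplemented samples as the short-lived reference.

A quick shortlist would rest on a reference group that probably contains long-lived cells. Under these conditions D-serine does little at 5 mM, but it extends lifespan at 10–30 mM, though less than L-serine does. Pooling would dilute any survival response the isomers share, and discarding genes that also respond to D could remove the ones we want.

So I need the survival labels first. I will tally the counts and estimate mean lifespans with confidence intervals, expecting L > D > untreated. Both survival and expression then get three contrasts. L minus untreated is the whole response, D minus untreated shows what our supposed reference does, and L minus D is the stereospecific part. Genes that move with both isomers stay on the list. Nobody knows how D works, and high-dose L might act partly the same way.

Before we interpret that list, I want both isomers aged at 5, 10, 20 and 30 mM beside untreated flasks. I will also try D on a serine biosynthesis mutant in dropout medium, and measure pH and acetic acid separately, since L can limit acidification without lowering acetic acid. I expect no growth rescue and, at 10 mM, no pH shift from D. Neither would justify pooling, because D can prolong survival without doing either.

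The knockouts should begin at a dose where only L works, probably 5 mM, and then go higher. A requirement for a gene such as FSF1 can be clear at 5 mM and hidden at 30 mM. Each deletion needs its own untreated baseline, plus a glucose-restricted flask to show that its lifespan can still be extended.

My expected ordering rests on one strain in one medium, so our own counts will decide the labels. I will add an osmolarity-matched flask before calling any shared response specific to serine.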